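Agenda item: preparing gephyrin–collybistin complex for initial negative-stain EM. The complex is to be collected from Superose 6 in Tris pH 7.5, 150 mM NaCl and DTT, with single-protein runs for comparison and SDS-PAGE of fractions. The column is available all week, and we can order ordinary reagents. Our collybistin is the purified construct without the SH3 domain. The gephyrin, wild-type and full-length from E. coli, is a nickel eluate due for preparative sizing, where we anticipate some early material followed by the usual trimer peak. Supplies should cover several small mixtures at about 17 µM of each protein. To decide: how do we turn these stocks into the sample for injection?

At 17 µM of each monomer, a 100 µL mixture contains roughly 140 µg of gephyrin and 85 µg of collybistin. Even after tenfold dilution on Superose 6, that exceeds the few tens of micrograms per millilitre needed for negative stain, so total protein is not limiting. Autoinhibition is unlikely to be limiting either, since the SH3 domain is absent, and the near-physiological reducing buffer is a sensible start.

The less certain quantity is how much gephyrin can hold collybistin throughout the run. Dilution brings the partners to around 2 µM, and separation takes tens of minutes, long enough for a weak individual contact to break many times. A trimer offers about three sites, whereas a larger assembly offers many close together, favouring rebinding or multivalent attachment. Gephyrin self-associates through both its G and E domains, so the early material could contain functional higher oligomers as well as misfolded aggregate. Routinely keeping only the trimer risks discarding the form that gives a stable complex, even if that form is a minority of the preparation.

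Elution position alone cannot settle this, and mixing the unfractionated nickel eluate would leave the active species unidentified. Crosslinking at the outset could trap incidental contacts and would require replacing the Tris. By comparison, testing both pools costs only a couple of additional runs of about an hour each, on a column that is free all week.

Size the gephyrin into the running buffer and keep the early material and trimer as separate pools. Mix each with collybistin at about 17 µM per monomer, or as near as the early pool allows, incubate for about half an hour, spin briefly and inject. Include each gephyrin pool alone and collybistin alone in the planned comparisons, and run gels right through the void fractions. Make fresh grids from whichever mixture shifts collybistin into the gephyrin fractions, preferring the better-resolved peak if both do. If neither does, move to mild crosslinking in HEPES.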